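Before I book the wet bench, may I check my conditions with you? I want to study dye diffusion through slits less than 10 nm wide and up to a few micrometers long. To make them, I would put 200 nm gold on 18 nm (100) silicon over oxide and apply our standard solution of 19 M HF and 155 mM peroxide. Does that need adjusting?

No adjustment is needed. At 155 mM peroxide, gold of that size runs sideways through your film, which is trouble for anyone seeking round pores. They would need about 20 mM at the same HF strength. Your diffusion experiment calls for slits, and those sideways paths have the dimensions you describe.

Mix the solution fresh under full HF precautions, remembering that even limited skin contact can be deadly. Etch, rinse, and select your slits from SEM views several micrometers across. Book the bench and use your standard solution.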